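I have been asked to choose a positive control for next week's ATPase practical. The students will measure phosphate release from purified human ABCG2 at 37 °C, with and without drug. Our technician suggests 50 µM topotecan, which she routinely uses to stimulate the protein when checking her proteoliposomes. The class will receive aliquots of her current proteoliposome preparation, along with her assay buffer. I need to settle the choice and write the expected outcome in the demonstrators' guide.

A measured ATPase rate is a weighted average of empty and drug-loaded cycles, so a substrate stimulates only when the loaded cycle is faster. That would matter if we were moving to nanodiscs, where ABCG2 runs faster empty and topotecan can slow it. But the students will use the very liposomes and buffer in which our technician sees stimulation, so her experience applies directly. I will use 50 µM topotecan, include a matched solvent control and a protein-free blank, and write that phosphate release should rise above the drug-free rate.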